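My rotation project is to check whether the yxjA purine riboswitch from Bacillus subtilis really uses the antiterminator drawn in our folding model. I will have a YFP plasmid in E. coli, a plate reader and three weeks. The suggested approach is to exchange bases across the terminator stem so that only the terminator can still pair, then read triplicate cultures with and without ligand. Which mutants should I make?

My YFP signal will come from transcripts that escape termination, so a damaged terminator will look like a working antiterminator. In this switch, exchanging the whole shared segment, or about four pairs from the loop end, leaves expression on despite full complementarity. I could wrongly discard our model that way.

I'll therefore find the pairs whose 5′ bases also serve the antiterminator and exchange one, two and three cumulatively from each end. Each mutant gets read beside the parent in both conditions. The smallest change that stays dim supports the model, and I'll extend only if switching continues.

Anything stuck bright gets its aptamer and upstream antiterminator strand deleted, as does the parent. Blank and no-terminator wells will let me confirm that the trimmed parent is dim. Extra mutant signal beyond replicate scatter means a leak, without explaining it, and sends me to fewer exchanges or the opposite end. Equal dimness sends me looking for stray pairing with the deleted RNA before redesigning.

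I'll design primers for both short series today.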